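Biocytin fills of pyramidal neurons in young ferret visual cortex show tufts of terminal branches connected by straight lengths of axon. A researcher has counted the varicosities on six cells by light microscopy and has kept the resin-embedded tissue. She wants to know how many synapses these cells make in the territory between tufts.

Most people would first count one synapse per varicosity.

**Why might that mislead her?**

In adult cat V1, nearly all cluster swellings on superficial pyramidal axons are synaptic, but only about half of linking swellings are. The others contain mitochondria without vesicles.

**What should she calculate?**

She should multiply each compartment's count by its own synaptic fraction. The cat values are about 1 for tufts and 0.55 for links.

**Can she borrow those values?**

They are thinly supported and need recalibrating for young ferrets. She should measure each fraction by serial electron microscopy, keeping nonsynaptic varicosities in the denominator.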